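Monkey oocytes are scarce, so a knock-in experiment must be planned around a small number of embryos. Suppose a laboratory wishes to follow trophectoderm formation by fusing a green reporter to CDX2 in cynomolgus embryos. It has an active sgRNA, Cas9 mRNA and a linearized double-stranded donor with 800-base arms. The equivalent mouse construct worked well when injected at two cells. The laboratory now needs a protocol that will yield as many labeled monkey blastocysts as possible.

The best stage for injection depends on the species. In cynomolgus, the default is the zygote. Efficiency is much lower at two cells and lowest at four, so neither copying the mouse schedule nor shifting it toward the monkey's later genome activation helps. Injecting every blastomere does not make up the loss.

Inspect the eggs from about six hours after sperm injection. When both pronuclei show, inject 1–3 pl containing Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and donor (100 ng/µl).

Additional yield comes from restraining microhomology-mediated end joining, which diverts breaks from homology-directed repair. Supplement the mixture with CasRx mRNA (100 ng/µl) and three or four POLQ guides (50 ng/µl each), and verify the transient knockdown by quantitative RT-PCR. Over three or more collections, compare treated embryos with siblings given control guides, scoring positive blastocysts per injected embryo and sequencing both junctions.

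The stage effect is unexplained and sparsely documented, and these recommendations rest on cultured embryos only. A laboratory can test a later stage, but should adopt it only if it surpasses zygotes injected in parallel.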